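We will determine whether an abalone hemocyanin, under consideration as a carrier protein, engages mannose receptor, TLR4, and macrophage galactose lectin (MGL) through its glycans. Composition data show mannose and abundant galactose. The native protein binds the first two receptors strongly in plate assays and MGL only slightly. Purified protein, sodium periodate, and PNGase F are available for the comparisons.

Predictions. No preparation will serve as a sugar-free baseline, because periodate leaves residues without vicinal diols intact and PNGase F leaves O-glycans and core α1-3-fucosylated N-glycans. We predict that both treatments will lower mannose receptor and TLR4 binding. For MGL, we predict an increase after periodate and no change after PNGase F. Improved access to resistant inner galactose is our working explanation, but the evidence is limited.

Comparisons. For each receptor and periodate dose, we will calculate oxidized minus mock-treated signal, retain the sign, and use two-sided tests. Receptors will not be pooled. Digests prepared under dissociating conditions will be compared with dissociated, undigested protein, since disassembly could itself affect binding. Labeled lectins of several specificities will measure the sugars remaining on coated wells.

Interpretation. A gain will count as carbohydrate recognition if it survives aldehyde reduction, is inhibited by EDTA and competing sugar, and is absent with unrelated Fc-tagged receptors and an oxidized nonbinding glycoprotein. Unchanged or increased binding will not be scored as glycan-independent.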